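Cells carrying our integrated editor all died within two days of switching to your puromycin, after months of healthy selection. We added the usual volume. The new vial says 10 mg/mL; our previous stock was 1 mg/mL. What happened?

The new stock is ten times more concentrated, so the usual volume gave your cells ten times their normal dose. For example, a culture normally kept at 2 µg/mL would have received 20 µg/mL. Resistance depends on an enzyme that inactivates puromycin, and that much can overwhelm it, so death within two days fits. There's no reason to suspect that the line lost its editor or that the vial is faulty.

Here is how I'd recover:

1. Discard or clearly relabel any medium made with the new stock, and check whether anyone else has used it.
2. If any cells are still attached, rinse them, add drug-free medium and give them several days. Treat these only as a backup, because survivors may be skewed toward unusually high expression or copy number.
3. Thaw an early vial of the line and let it recover without puromycin for about 48 hours, or until it is growing well.
4. Resume selection at your previous final concentration, using one tenth of the old volume. For 10 mL of medium, each 1 µg/mL requires 1 µL of the new stock. Alternatively, dilute 100 µL of stock with 900 µL of sterile water to make 1 mg/mL, so your usual volumes apply. Label the aliquots and store them at −20 °C.
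5. Keep one flask without drug until the selected cells have come through a passage, and freeze replacement vials early.

To confirm the dose, treat a well of your line and a well of parental cells side by side. The parental cells should die within two to four days while yours keep growing. If yours still struggle, your old stock may have weakened with age, so test roughly 0.5, 1, 2 and 4 µg/mL and use the lowest dose that clears the parental cells.

If you have no frozen cells, any survivors are worth expanding, but check their editing with a known guide before relying on them.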